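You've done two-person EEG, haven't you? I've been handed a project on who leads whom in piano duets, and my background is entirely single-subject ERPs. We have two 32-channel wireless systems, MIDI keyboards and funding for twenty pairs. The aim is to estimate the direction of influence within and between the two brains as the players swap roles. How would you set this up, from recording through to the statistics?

I haven't run recordings myself, but I'd use source-space Granger causality, contrasting roles within pairs.

Record at 500 Hz, sending shared hardware triggers to both systems and the MIDI recording, because wireless clocks drift. Aim for thirty 30-second trials per leader, counterbalanced, plus a control where both follow a recording without hearing each other.

High-pass at 1 Hz, run ICA per person, downsample to 125 Hz and extract bilateral motor and auditory sources. Fit one model across both brains in the MVGC toolbox, checking within-brain links with time reversal.

Permute role labels within pairs, correcting across links. Twenty pairs will reveal only fairly large effects. Shared sound and movement mimic coupling, so compare against the control and mismatched trials. Pilot with MIDI first to confirm that assigned leaders actually lead.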